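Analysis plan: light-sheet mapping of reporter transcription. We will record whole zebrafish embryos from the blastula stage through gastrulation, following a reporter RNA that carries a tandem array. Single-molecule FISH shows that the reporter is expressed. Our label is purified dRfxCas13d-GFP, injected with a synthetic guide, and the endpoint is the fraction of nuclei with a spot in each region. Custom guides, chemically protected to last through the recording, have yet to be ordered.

Guide specification. RfxCas13d guides run 5′-repeat-spacer-3′. We will order 2′-O-methyl phosphorothioate (MS) on the last three nucleotides of the 3′ spacer end and leave the direct repeat native. Protecting both ends, as for Cas9, would alter the part that the protein must recognize. A PspCas13b template would also be wrong, because its free spacer end is 5′. Nonfunctional complexes would make transcribing regions look silent on any microscope.

Pilot. We will preassemble about 5.6 µM protein with 8.4 µM guide and inject about 1 nL at the one-cell stage, with reporter plasmid at 50 ng/µL. Siblings will receive unmodified or non-targeting guide. A blank unmodified control will not disqualify this ortholog, which can need modified guides to label at all. If contrast is weak, we will try more dRfxCas13d.

Scoring. We will count nuclear GFP puncta, exclude the larger nucleolar aggregates and verify identity by FISH.

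Limits. Evidence of harm at the repeat is narrow and concerns Cy3 with dPspCas13b. MS there may be tolerated, but we would compare it directly before using it.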